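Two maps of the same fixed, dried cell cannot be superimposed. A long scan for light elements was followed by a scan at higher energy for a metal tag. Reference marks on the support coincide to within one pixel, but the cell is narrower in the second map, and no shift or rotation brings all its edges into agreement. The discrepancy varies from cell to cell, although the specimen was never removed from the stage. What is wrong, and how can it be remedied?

The cell has most likely shrunk during the long first scan, probably from radiation damage. Low-energy X-rays are strongly absorbed, and even fixed, dried cells can lose mass and contract, each according to its thickness and attachment. The matching reference marks argue against a stage or scale error, and aligning on them cannot correct a change in the cell itself.

Such shrinkage doesn't occur on every setup, so check yours. Take quick maps of a fresh cell before and after the long scan, and compare optical images of it and an unscanned neighbour. If only the scanned cell narrows, the beam is responsible. If both do, suspect further drying in helium or vacuum, and let specimens equilibrate there for an hour or two first.

For beam damage, change the procedure as follows:

1. Map the metal tag first and the light elements last, since the higher-energy scan usually deposits less dose.
2. Reduce the light-element dose with shorter dwell or coarser steps, as the cell can still shrink during that scan. Collect several fast passes and sum only those recorded before the shape changes.
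3. Try a single scan above the metal's edge. If the light-element signals are adequate, the maps will register automatically.
4. If shrinkage persists, measure frozen specimens on a cryostage.

Existing pairs can often be rescued by affine or gentle elastic registration, for example with BigWarp in Fiji. Align on a signal present in both scans, never on the tag itself. Measure amounts from the unwarped data, and treat fine colocalisation cautiously, since a tag on the shrunken cell's surface can appear internal against the earlier outline.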